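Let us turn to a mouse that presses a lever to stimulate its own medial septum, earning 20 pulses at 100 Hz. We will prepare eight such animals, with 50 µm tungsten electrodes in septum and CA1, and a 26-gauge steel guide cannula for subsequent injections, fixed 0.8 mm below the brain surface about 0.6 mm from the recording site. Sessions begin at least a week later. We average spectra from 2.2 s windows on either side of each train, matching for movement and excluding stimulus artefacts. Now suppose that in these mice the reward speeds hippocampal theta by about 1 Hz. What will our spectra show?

Your guide cannula is close enough to the recording site to deserve a thought. A 26-gauge tube is about 0.46 mm across and will cause some local injury and gliosis. At 0.8 mm deep, though, it should end in or just beneath the overlying cortex, above the CA1 cell layer, and you allow a week for recovery. Local damage might reduce signal amplitude, but theta frequency is set by the wider septohippocampal network. The cannula is also present on both sides of every train. It would have to nearly abolish recordable theta to hide the shift, which is unlikely with this placement.

The windows are long enough, too. A 2.2 s window gives frequency bins about 0.45 Hz apart, so a 1 Hz change moves the peak by about two bins. The two peaks will overlap, but you are locating them in separate averaged spectra, which is quite feasible unless you smooth heavily.

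Timing could affect the size of the change. Each train lasts only about 0.2 s, and if a mouse presses in rapid bursts, the window before one train may contain the aftermath of the previous one. That would shrink the difference, as would an acceleration that fades early in the following window. Erasing it would require most baselines to be just as accelerated as the post-train periods, and nothing you describe suggests that. Your press timestamps will let you select well-separated trains if needed.

You should see the theta peak move to the right by about 1 Hz after the reward, for example from roughly 7.5 to 8.5 Hz. The after-minus-before spectrum should show a dip on the low side of the original peak and a gain on the high side. Total theta power need not increase, so peak frequency is the measure to compare.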